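# Growth supplements can hide the effect of p53 loss in soft agar

Immortalized human mammary epithelial cells with an induced oncogene form many soft agar colonies despite intact p53 when EGF, insulin and hydrocortisone are present throughout. Knocking down p53 then adds little, so the usual fully supplemented assay makes p53 look irrelevant.

Your best bet is to withhold all three supplements for the first three days. Expect fewer control colonies, and substantially more colonies from knockdown cells than from controls. The delay is workable but not proven better side by side. Comparing schedules across separate runs is not like-for-like, so cell batch or knockdown strength could contribute.

The likely reason is that abundant supplements remove a stress that engages p53. Withholding them probably activates a p53 program, including autophagy, that limits colony formation. Whatever the mechanism, describe your result as p53 limiting colony formation after transient supplement withdrawal.

1. Prepare control and p53-knockdown cells, confirm knockdown by Western blot, and wash off the supplemented medium.
2. Over 2 ml of 1% agar, plate 20,000 cells in 2 ml of 0.4% low-gelling agarose in DMEM with 10% fetal calf serum. Omit the three supplements from both layers, but keep the serum.
3. Overlay with 1 ml of DMEM containing the inducer, 500 nM 4-hydroxytamoxifen, without the supplements.
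4. After three days, replace the overlay with DMEM containing 500 nM 4-hydroxytamoxifen, 5 ng/ml EGF, 5 µg/ml insulin and 500 ng/ml hydrocortisone.
5. Change the medium again after one week, and count colonies at two weeks.

If you are setting up a screen or about to conclude that p53 has no effect, plate one batch each of control and knockdown cells under both schedules on the same day, in triplicate. If neither schedule separates them, check p53 function, knockdown, oncogene induction and viability.

This holds for p16-silenced human mammary epithelial cells expressing TERT, SV40 small T and ER-HRAS V12. Check before relying on it in other cells, in serum-free medium, with another induction system or with only one supplement withheld. Three days is a working duration rather than a proven optimum. Continuous supplements remain right where they already separate your lines.

By default, keep serum in the cell layer, induce the oncogene at plating, and add EGF, insulin and hydrocortisone after three days.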